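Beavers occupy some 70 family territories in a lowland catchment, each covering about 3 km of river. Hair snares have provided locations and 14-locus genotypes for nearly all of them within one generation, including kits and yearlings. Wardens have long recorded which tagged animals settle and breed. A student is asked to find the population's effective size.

**1. Most people would first remove close relatives over a long stretch of river, then run COLONY. What could go wrong?**

Although fewer siblings should raise Ne, thinning a near-census beyond territory scale can lower it, perhaps by a third or more. Possible causes include discarding neighbouring breeders and shrinking the sample.

**2. What should the student do instead?**

She should choose a first-degree relatedness threshold from simulated pairs and thin only within about 3 km. She then runs full-likelihood COLONY with the appropriate mating system, keeping sample size of the same order as Ne. Because the evidence is slim and comes from wolves, she also tries shorter and longer distances, each against an equally large random subsample.

**3. How can she judge which distance to trust?**

She favours the one matching demographic Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of offspring establishing territories, across completed lives. She cannot simply assume 70, because the rule that Ne roughly equals pack number needs recalibrating for beavers.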